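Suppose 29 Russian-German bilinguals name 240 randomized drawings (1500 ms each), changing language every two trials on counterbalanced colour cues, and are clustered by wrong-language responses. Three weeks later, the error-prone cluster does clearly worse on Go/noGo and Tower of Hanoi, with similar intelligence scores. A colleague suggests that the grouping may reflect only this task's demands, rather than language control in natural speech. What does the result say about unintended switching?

Let's suppose that our interpretation proved wrong despite the randomization, counterbalancing and similar intelligence scores. The step those can't check is the labelling, where we treat errors under a colour cue and a 1500 ms pace as a lasting tendency to switch unintentionally. Perhaps we merely picked out people who dislike being rushed, or who had a bad day.

For that to explain everything, the grouping should lose its meaning outside the naming task. Yet it predicts performance three weeks later on two tasks with no language alternation. Go/noGo shares the time pressure, but Tower of Hanoi depends mainly on planning and resisting tempting moves. A quirk of the naming procedure is therefore an unlikely explanation, and the intelligence scores argue against a broad ability difference.

Could we instead have sorted people by weak vocabulary? That could add wrong-language responses, but it would not readily produce clear deficits on both nonverbal tasks, so it is unlikely to be the main driver.

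Our colleague is right that conversation offers context and freedom to choose words, so the size of the difference there remains unmeasured. Counting slips in an interview held in one language would address that extension.

The result supports the reading that bilinguals who switch unintentionally more often, when required to use a particular language, also have weaker general executive control, particularly inhibition and planning. The grouping captures something beyond this one task, although it doesn't establish the direction of cause or how often these people slip in everyday speech.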